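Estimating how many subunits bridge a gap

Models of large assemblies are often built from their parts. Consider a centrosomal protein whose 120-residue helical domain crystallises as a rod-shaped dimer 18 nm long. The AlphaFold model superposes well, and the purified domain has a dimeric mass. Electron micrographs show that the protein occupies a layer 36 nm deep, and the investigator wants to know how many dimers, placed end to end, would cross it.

Measure the dimer before dividing. If its chains double back, the mass is unchanged but the count could rise from two to four, and crystal and prediction can both miss this. Record small-angle X-ray scattering, I(q), as the dimer elutes from a size-exclusion column. Read its length from where the distance distribution reaches zero. Plot ln[qI(q)] against q² and calculate the cross-sectional radius, Rc = √(−2 × slope), keeping qRc below about 1.3. Two helices typically give 8–9 Å. Half the expected length with 10–14 Å suggests four bundled helices, so recalculate using the measured length.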